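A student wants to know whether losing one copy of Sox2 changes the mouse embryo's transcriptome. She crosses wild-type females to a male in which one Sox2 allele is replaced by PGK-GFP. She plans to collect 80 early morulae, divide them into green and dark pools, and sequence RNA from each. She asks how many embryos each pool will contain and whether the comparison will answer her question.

**1. How many green morulae should she expect?**

She should expect few or none. Although PGK is called constitutive, its onset can follow strong zygotic transcription of the host gene. That means around the 8-cell stage at Pou5f1, but the blastocyst stage at Sox2. Maternal stores and trace transcripts do not count. The visible fraction is p = t × d, where transmission t is 0.5 and the detectable share of carriers, d, is still near zero.

**2. What would this do to her expression comparison?**

About half of her supposed wild-type pool would be heterozygous. Any real difference would be diluted, and she would have almost no green material to compare.

**3. How should she redesign it?**

She should sort at about E4.5, or genotype individual embryos if she needs morulae. The timing evidence is qualitative and covers only two loci, so she should first track single embryos beside noncarriers and genotype them to find the earliest clean separation. Before pooling, she should confirm that about half are green.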